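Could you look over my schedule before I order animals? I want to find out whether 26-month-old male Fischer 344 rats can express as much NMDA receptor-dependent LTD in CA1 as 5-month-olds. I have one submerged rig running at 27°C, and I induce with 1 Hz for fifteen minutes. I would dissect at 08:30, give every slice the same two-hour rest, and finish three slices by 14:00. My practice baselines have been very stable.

Keep the 08:30 dissection, but deliver your trains between 13:30 and 15:30, about two slices daily, with times balanced across ages. This LTD develops over hours after cutting, and old tissue lags, so equal rests and stable baselines can still produce a deficit that vanishes by afternoon. First plot pilot LTD against hours since dissection, and make sure both ages have leveled off by 5–7 hours, as that window comes from a single laboratory. If you intend broader claims about aging, report 3–5 hours separately too, because late recordings might hide a real difference.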